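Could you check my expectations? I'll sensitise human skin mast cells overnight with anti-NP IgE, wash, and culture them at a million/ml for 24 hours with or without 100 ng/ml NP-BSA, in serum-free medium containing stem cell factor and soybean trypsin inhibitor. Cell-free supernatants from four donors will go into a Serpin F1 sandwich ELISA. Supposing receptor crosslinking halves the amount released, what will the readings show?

Serpin F1 made during sensitisation is removed by washing, so each supernatant starts afresh and accumulates 24 hours of release. Stem cell factor is present in both arms and does not confound the comparison.

Once outside the cell, the protein meets granule contents, especially after crosslinking, and proteolysis could exaggerate the fall. However, soybean trypsin inhibitor restrains chymase and cathepsin G, the main broadly destructive enzymes here. Tryptase escapes it, but its recessed active sites favour peptides and flexible segments, whereas Serpin F1 is compactly folded. A further loss of half would be needed to turn a 50% reading into 25%, which is possible but not the likeliest outcome.

When cells are removed, some Serpin F1 could leave with them, because it binds heparin in released granule material. That binding is salt-sensitive, so most should remain soluble in culture medium.

In the ELISA well, residual NP-BSA has no evident way to interfere. The antibodies do not target NP, and 100 ng/ml is roughly ten thousand to a hundred thousand times less albumin than typical assay diluents contain.

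Stimulated supernatants should therefore read about half of each donor's unstimulated concentration, provided both fall within the standard curve after blank subtraction. Absolute values will vary among donors. Incubating a Serpin F1 spike in both kinds of supernatant at 37°C would confirm comparable recovery, particularly if the fall proves much greater than half.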